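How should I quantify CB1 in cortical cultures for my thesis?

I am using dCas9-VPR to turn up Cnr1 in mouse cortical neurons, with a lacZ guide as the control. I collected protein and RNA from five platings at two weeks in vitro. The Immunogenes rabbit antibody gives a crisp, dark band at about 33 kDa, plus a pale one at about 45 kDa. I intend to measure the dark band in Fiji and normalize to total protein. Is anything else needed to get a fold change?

A western blot separates everything an antibody binds by mobility, so one gene can contribute several bands, each with its own abundance. Deleting the gene can remove all of them, yet increasing its transcription may raise only one. Knockout validation therefore cannot tell you which band will report activation.

With your antibody in mouse neurons, a three- to fourfold mRNA increase should leave the dark 33 kDa band essentially unchanged and raise the pale 45 kDa band about two- to fivefold. Your plan could make a successful experiment look negative.

One large box will not rescue it. When a fraction f of the control signal rises F-fold and the rest holds still, the total changes by 1 + f(F − 1). A band supplying 15% could triple and move the total only 1.3-fold.

1. Specify the 45 kDa band as your main outcome before comparing groups. This choice matters most.
2. Blot a lysate dilution series and find where each band's signal is proportional to input. You may need a long exposure for the upper band and a short one for the lower, because a saturated band looks constant regardless of biology.
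3. Box the bands individually, subtract background and divide each by its lane's total protein.
4. Divide each normalized value by the mean of the corresponding band in the lacZ samples. Present both fold changes, even if one is flat.
5. Run qPCR and look for agreement in direction. Protein need not scale with transcript.
6. Seek independent support from another CB1 antibody or a functional assay, such as agonist-induced suppression of synaptic transmission.

This pattern has limited support, and experience elsewhere is mixed. Test it in a pilot and confirm it in separate platings. In your thesis, identify the bands by apparent mass. Glycosylation and splicing are possible explanations, but calling the lower band immature or nonspecific would require testing.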